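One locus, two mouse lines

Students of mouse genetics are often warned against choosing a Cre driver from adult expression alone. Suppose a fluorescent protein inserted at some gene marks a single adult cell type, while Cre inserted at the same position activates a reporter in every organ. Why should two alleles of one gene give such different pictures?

A direct reporter shows recent expression, whereas Cre leaves a permanent change that daughter cells inherit. Body-wide labeling probably reflects brief expression in the embryo, before or after implantation, although a leaky engineered allele is another possibility.

Therefore, screen RNA-seq for each stage from oocyte through early post-implantation, and anticipate broad recombination wherever transcripts occur. Pre-implantation silence alone is insufficient. Then always cross the driver to a reporter, which exposes broad labeling whatever its cause. Compare many tissues from the first litter with Cre-negative littermates, and accept the driver only if labeling stays within the intended cells.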